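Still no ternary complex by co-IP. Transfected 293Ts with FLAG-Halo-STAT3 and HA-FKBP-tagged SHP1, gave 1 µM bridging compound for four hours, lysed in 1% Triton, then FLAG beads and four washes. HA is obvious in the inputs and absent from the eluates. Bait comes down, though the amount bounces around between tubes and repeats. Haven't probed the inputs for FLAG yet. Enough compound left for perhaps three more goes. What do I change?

I'd lower the dose and make the IP faster and gentler. My best bet is that you're washing SHP1 away, since only the Halo end is covalent. Also, 1 µM may saturate the two tags separately and prevent bridging.

Before spending compound, probe your existing inputs for FLAG and a loading control, because Halo-FKBP bridges can deplete the Halo fusion itself. Variation throughout points to transfection, so transfect one batch and split it. Loss only with compound suggests degradation or insolubility, so shorten treatment and check the pellet. Steady inputs implicate bead handling, which magnetic beads should improve.

Then try vehicle, 30, 100 and 300 nM for two hours, which together use less compound than one 1 µM dish. Lyse cold in 0.2% NP-40 with 150 mM NaCl, bind for an hour, wash twice quickly and elute in sample buffer. Leave compound out of the buffers, where it would compete for FKBP. Crosslink half of each sample before lysis with 1 mM DSP in PBS for 30 minutes, quench with Tris and reduce before loading. HA appearing only with both compound and DSP means the complex was falling apart.

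Chase a few treated cells with fluorescent Halo ligand, too. Undiminished labelling means poor engagement, so check compound integrity and try longer exposure. If engagement is good but HA stays absent, move FKBP to SHP1's other end, or test function directly by blotting STAT3 pY705 after IL-6 stimulation. Divide by total Halo-STAT3, since depletion would mimic dephosphorylation. If the bait keeps fading, try a non-covalent pair, such as bromoTAG and FKBP12(F36V) bridged by BDPIC, before abandoning SHP1.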